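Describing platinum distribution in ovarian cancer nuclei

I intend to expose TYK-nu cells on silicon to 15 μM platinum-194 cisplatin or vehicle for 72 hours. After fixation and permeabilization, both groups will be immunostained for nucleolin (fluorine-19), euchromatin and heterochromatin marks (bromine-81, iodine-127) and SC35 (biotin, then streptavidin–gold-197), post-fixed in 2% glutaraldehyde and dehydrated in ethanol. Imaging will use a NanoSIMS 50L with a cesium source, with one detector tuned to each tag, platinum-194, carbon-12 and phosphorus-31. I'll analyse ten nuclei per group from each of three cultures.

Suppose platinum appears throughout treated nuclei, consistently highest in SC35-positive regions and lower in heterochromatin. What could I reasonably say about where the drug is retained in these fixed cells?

Because SC35 carries the tag nearest in mass to platinum, the first question is whether gold could create the apparent colocalization. Gold-197 lies three mass units from platinum-194, a separation the instrument readily resolves. Gold has no lighter stable isotope, and its adducts are heavier still. Moreover, the vehicle cells carry identical stains, so any spillover or label-derived molecular ion at mass 194 would appear in their speckles too. To explain the pattern, that background would have to approach the excess seen in treated speckles, which is unlikely.

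Sample preparation is the other consideration. Permeabilization, washing and ethanol remove free and loosely bound drug, so the map cannot represent all the platinum in a living cell. After 72 hours, however, much of it is stably bound to protein, RNA and DNA, and this retained fraction is what the question concerns.

With vehicle nuclei showing the expected low background, it is reasonable to say that cisplatin-derived platinum is retained throughout these fixed nuclei, relatively enriched in SC35-positive speckle regions and lower in heterochromatin. The enrichment is best reported as background-corrected platinum signal per unit area relative to the nuclear mean. It does not identify which molecules bind the platinum or where the lethal damage occurs.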